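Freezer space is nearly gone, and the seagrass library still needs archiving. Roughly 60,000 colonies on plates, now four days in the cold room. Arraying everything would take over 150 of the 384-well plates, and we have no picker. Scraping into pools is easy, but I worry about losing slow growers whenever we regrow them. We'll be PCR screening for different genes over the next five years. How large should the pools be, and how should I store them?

I'd make about 120 pools of roughly 500 colonies and freeze them straight from the scrape, with no outgrowth. That size is easy to screen by PCR and small enough to recover a clone from later. If your plates carry anywhere from 300 to 1,000 colonies, just make each plate a pool. Do it in the next day or two, although four days in the cold is fine.

Scrape each plate into 2 to 3 mL of LB with the library antibiotic and 15 to 20% glycerol, leaving out any copy-number inducer. Mix thoroughly, then freeze two aliquots of about 0.5 mL at -80 °C, one working and one untouched master, ideally in different freezers. In 96-format screw-cap tube racks, that is four racks in total. If even that is too much, pools of about 650 fit one rack per copy.

Pellet the remaining suspension and miniprep it, so that five years of screening uses DNA kept at -20 °C and never requires regrowth. Combine some DNA into 12 superpools of ten pools each. A new gene then takes 12 reactions, plus ten per positive superpool. Keep a concentrated DNA reserve too, since retransformation can rescue a dead stock.

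When a pool is positive, chip a little from the working stock without thawing it, dilute, and plate directly. You need about 1,500 colonies for a 95% chance of including a given clone in an even pool of 500, so plan on 2,000 to 3,000. Spread these at about 100 per plate, make replicas, and PCR a wash from each before testing individual colonies from the positive plate. Pools of 100 to 200 would ease this step if you expect dozens of recoveries, but take much more space.

Slow growers will start out underrepresented because their colonies are smaller, but freezing directly stops that bias from compounding. Give recovery plates an extra day, and include the tiny colonies.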